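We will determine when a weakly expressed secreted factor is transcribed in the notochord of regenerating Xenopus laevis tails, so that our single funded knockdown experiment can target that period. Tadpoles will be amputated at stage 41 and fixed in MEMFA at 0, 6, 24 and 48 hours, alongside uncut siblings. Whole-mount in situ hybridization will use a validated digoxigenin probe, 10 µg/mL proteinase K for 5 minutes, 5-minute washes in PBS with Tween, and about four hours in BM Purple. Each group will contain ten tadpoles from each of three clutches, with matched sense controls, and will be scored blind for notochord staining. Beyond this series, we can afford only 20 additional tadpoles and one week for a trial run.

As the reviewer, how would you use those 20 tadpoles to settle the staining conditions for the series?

The notochord at these stages is enclosed in a dense collagenous sheath, and five minutes of proteinase K may not let the probe through. Amputation opens that sheath, and healing then covers the wound, so access could differ between time points and from the uncut siblings. Staining might then follow permeability and send the knockdown to the wrong period. Sense controls would not reveal this, because an inaccessible notochord is blank with either probe.

Longer digestion should help only up to a point. Beyond it, RNA escapes and tissue disintegrates, with the delicate regenerate likely to go first. The best duration is therefore probably an intermediate one, and it has to be bracketed using separate animals.

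Four hours in BM Purple may also be too short for a weak transcript, but that can be tested without extra tadpoles by photographing the same specimens as colour develops, until background starts gaining on signal. Probe identity is already validated, and the three clutches and blind scoring deal adequately with biological variation and observer bias. Short washes would mainly raise background, which the sense controls will expose, so I would not spend animals on them.

I would use all 20 on proteinase K, with five tadpoles each at 5, 10, 20 and 40 minutes, keeping 10 µg/mL and a fixed temperature. In each group, four would be fixed 24 hours after amputation, which leaves time to finish within the week. Two would receive the target probe, one the sense probe, and one a known notochord probe such as shh. The fifth would be uncut and also receive the marker. That marker is essential because the target may simply be off at 24 hours. I would inspect colour at four hours, eight hours and after overnight development.

For the series, I would adopt the shortest digestion that stains the notochord evenly, well away from the cut and in the uncut tail, while preserving the regenerate. Development would be fixed for all groups at the time giving the best separation of target from sense, or the longest with clean sense controls if no target appears. I am fairly confident these numbers will expose a serious access problem, though they will locate the optimum only roughly.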